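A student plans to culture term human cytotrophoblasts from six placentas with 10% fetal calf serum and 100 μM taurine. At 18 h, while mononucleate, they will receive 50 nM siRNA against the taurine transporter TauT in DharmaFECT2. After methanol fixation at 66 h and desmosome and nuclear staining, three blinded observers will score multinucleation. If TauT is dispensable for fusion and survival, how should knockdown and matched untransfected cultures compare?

Your observers will be scoring nuclei that share a cytoplasm with no desmosomal boundary between them. Term cytotrophoblasts barely divide in culture, and in serum they aggregate and fuse spontaneously over this period, so multinucleation is a reasonable measure of fusion. Cells that have only clumped retain their desmosomal borders. Weak staining could make a clump look like a syncytium, but methanol suits this stain, and there is little reason for it to fail in just one arm.

The main question is whether transfection itself could lower the score, since only the knockdown cultures meet lipid and siRNA. To imitate a fusion defect, it would have to delay differentiation appreciably or remove enough cells to leave the survivors without neighbours. That can happen with excessive lipid or sparse plating, but 50 nM siRNA with an ordinary dose of DharmaFECT2 is a moderate treatment. The cells have already attached, and they have another 48 hours to fuse. I would expect any effect to be small beside the variation between placentas. Substantial toxicity should also show up in the same images as fewer nuclei per field or more condensed ones.

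If TauT is dispensable, successful knockdown would reduce taurine uptake while the cells went on making contacts and dismantling their shared borders. Neither stain depends on taurine, so the images would look much the same.

You should therefore expect similar multinucleation and similar numbers of surviving nuclei in knockdown and untransfected cultures from each placenta, with both substantially fused by 66 h. Confirm knockdown in parallel wells so that a lack of difference is meaningful. A non-targeting siRNA arm would help you attribute a deficit if one appeared, but its absence doesn't change the prediction.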